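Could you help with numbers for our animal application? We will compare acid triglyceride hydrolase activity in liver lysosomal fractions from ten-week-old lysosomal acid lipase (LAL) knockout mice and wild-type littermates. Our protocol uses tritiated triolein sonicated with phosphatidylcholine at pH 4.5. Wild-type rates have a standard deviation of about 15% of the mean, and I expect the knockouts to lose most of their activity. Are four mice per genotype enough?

Powering for a large loss is customary, but your emulsion may show none. LAL needs negatively charged phospholipids, whereas other liver acid lipases do not, so knockouts can match wild type on phosphatidylcholine alone. Extra mice cannot repair that.

Emulsify 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar), keeping your old recipe for studying the other lipases. Evidence on the extent of masking is thin, so pilot both emulsions in both genotypes. Then use the charged emulsion's genotype difference, Δ, in n = 16(SD/Δ)² + 1 per group for roughly 80% power.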